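An antiviral researcher would naturally assume that a drug which fails in the standard dengue mouse is a poor drug. Those mice lack interferon receptors, however. A compound acting on host cells can fail in them yet work in normal cells, possibly because it needs interferon signaling.

Yeast biologists face something similar with a fluorescent heme sensor. Its customary baseline comes from a laboratory strain whose faulty regulator, Hap1, raises free heme. Measured against that standard, healthy strains appear starved of heme.

In both cases, a peculiarity of the trusted stock is read as a finding about something else.

**Exercise**

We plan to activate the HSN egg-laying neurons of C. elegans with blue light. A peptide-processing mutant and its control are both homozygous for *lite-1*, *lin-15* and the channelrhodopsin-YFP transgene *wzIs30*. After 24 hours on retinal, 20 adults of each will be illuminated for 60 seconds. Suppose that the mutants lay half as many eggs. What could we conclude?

**Solution**

The transgenic stock is being trusted as normal, like the mouse and the yeast, so any flaw in it could be charged to the mutation. The flaw here has to be known, and cannot be deduced: homozygous *wzIs30* disrupts HSN development in some animals, by an unknown mechanism. Damaged neurons should yield fewer eggs, so we could mistake a developmental problem for a signaling requirement. The control removes this bias only if it is equally vulnerable, and the mutant may be more so.

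Unlike the mouse and yeast defects, this one comes with the tool itself, so we lower its dose. For each genotype, mate transgene-homozygous males to otherwise identical hermaphrodites lacking it. Assay YFP-positive daughters, picked at late L4, which are heterozygous and still respond to light. Inspect HSN cell bodies, processes and vulval synapses in both groups, and attribute a remaining deficit to signaling only if these look normal.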